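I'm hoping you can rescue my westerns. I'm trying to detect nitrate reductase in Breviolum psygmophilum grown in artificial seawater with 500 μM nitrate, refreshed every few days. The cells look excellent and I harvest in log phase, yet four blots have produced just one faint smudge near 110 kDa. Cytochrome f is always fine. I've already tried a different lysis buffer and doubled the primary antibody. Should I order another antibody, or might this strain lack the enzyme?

Blaming either the antibody or the strain now would read too much into those lanes. Breviolum growing steadily on ample nitrate often gives little or no band. The protein builds up strongly when starved cells receive nitrate again, so change the culture treatment first.

1. Save a sample of your present cells. Wash at least three exponential cultures into nitrogen-free medium and leave them for four days.
2. Collect a depleted baseline, then split each culture into 500 μM nitrate, 500 μM ammonium and nitrogen-free treatments. Allow no ammonium into the nitrate flasks, since an equal mixture can erase most of the response.
3. Keep them at about 150 μmol photons per square metre per second. Induction is weaker in darkness.
4. Harvest three and six hours after resupply. Process immediately, because the band can disappear within hours once nitrate is gone.
5. Run all samples beside purified plant nitrate reductase. Once you have a good induced extract, include it on every gel.
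6. Subtract background from the band near 110 kDa and divide by cytochrome f near 32 kDa. Look for a rise over baseline in the nitrate treatment.
7. Verify the band by peptide competition or mass spectrometry.

These conditions come from very few strains. Begin with a small pilot, varying the starvation and harvest times until you get a low baseline and a repeatable increase.

If the plant standard is blank, troubleshoot the blot. If it appears but your induced cells show nothing, examine induction, extraction and whether the antibody recognises the algal protein. If both appear and loading is sound, your original cells probably just held too little enzyme to see.

Don't check induction by qPCR, as transcripts often stay level while the protein changes. Any later claim about assimilation will need activity or isotope measurements, because a blot detects inactive enzyme too.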